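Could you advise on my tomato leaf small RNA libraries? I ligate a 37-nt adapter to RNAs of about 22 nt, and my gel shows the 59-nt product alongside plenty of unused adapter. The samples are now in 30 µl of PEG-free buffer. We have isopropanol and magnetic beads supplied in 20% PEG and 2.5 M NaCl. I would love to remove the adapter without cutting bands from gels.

Your 22-nt gap should be enough for separation on those beads. At 7.5% PEG, single-stranded DNA near your product's length is half bound at about 39% isopropanol, whereas a 37-mer needs about 48%. Work between those values, because pushing the alcohol above 50% for yield would bring most of the adapter along.

Start at 41%. Expect roughly four-fifths of the product to bind, with only about a tenth of the adapter. A large adapter excess will still leave a visible band.

Calculate the final volume as V = X/(0.625 − Q/100), where X is sample volume and Q is percent isopropanol. Add 0.375V of beads and QV/100 of pure isopropanol, which for you means 52 µl and 57 µl. Keep the beads, then wash and elute.

These estimates come from DNA, so calibrate for your RNA and any adapter modifications. Test the adapter and a product-sized control separately at 38%, 41% and 44%, comparing input and eluate by fluorometry. Then check a cleaned ligation on a gel. Go lower for purity or higher for yield.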